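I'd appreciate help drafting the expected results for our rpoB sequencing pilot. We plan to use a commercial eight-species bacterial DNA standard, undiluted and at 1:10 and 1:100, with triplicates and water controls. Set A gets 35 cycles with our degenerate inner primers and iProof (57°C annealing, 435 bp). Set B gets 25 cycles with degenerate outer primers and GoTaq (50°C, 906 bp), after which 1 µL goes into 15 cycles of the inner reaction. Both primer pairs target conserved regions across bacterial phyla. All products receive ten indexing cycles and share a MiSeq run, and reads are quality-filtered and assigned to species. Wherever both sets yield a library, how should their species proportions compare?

An amplicon library reflects each species' starting copy number, weighted by how efficiently its template amplifies. Because rpoB is normally single-copy, the starting proportions follow genome counts, and distortion comes mainly from differences in primer matching and GC content. Dilution lowers all eight templates together, so it changes yield much more than composition until copies become scarce.

Nesting adds a second pair of primer sites, which could add bias of its own. To change the profile substantially, though, the outer pair would have to match some species much worse than others. Degenerate primers against conserved sites, annealed at a permissive 50°C, make that unlikely for a standard of common bacteria. Set B also has only five more cycles overall, with 20 fewer under the inner primers, and both sets share the indexing and sequencing steps.

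Wherever both yield a library, expect closely similar species proportions, with the same species recovered and the same ones over- or under-represented. Modest shifts may swap the ranks of species with similar abundances. Neither set need match the manufacturer's theoretical composition exactly, since both carry the inner primers' preferences. Triplicates should cluster tightly, with perhaps more scatter at 1:100, and water controls should give few or no assigned reads.

For the draft, you could write: "We expect nested and single-step PCR to give comparable community profiles at every dilution that amplifies by both methods."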